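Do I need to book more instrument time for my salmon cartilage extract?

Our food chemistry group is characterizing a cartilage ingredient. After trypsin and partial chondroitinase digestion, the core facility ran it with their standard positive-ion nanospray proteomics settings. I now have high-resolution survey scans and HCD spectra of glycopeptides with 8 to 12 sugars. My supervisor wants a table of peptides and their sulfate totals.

Protonated chondroitin sulfate glycopeptides appear to keep most sulfates through gentle nanospray, although they shed them readily in HCD. Your existing run should therefore suffice, without negative mode.

Identify each peptide from HCD, but count from MS1, because fragments undercount. With neutral monoisotopic mass M and k disaccharides beyond six sugars, the total is (M − peptide − 993.2809 − 379.1115k)/79.9568.

This has been established on only one setup, so plot the elution of forms one sulfate apart. Distinct peaks suggest real variants, while exact coelution may mean source loss, making your totals minimums.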